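# ChIP can miss sites that a transcription factor occupies

When you assign a transcription factor's direct targets, it is usual to treat high-resolution chromatin immunoprecipitation (ChIP) as a nearly complete map and to call responsive genes without peaks indirect. But ChIP can miss many occupied sites. For yeast Hap2/3/5 in rich medium, a ChIP-exo map can lack roughly a third of them. Genes beside the missed sites depend on the factor about as often as genes beside sites found by both ChIP and footprinting. Yeast Gcr1 and human NF-Y can also leave footprints without peaks, although it isn't established that those footprints disappear when the factor is lost.

Where the misses lie varies. For Hap2/3/5, they can cluster from about 200 bp upstream to 100 bp downstream of transcription start sites. One guess is that initiation machinery masks epitopes or hinders crosslinking, but a dataset's sensitivity or peak calling could also explain the misses. For human BCL6 and mouse POU5F1 and SOX2, sites missed by conventional ChIP lie mainly in closed chromatin, and the function of most isn't established. Do not restrict your search to start sites.

A promoter peak over a motif at a responsive gene is still good evidence of a direct target. Before interpreting a missing peak, count how many independently established targets your ChIP data recover. High recovery makes an absence more informative. Then look for the missed targets and your motif-bearing responsive genes in another high-quality ChIP dataset. For yeast Rap1, ChIP-seq recovers most targets that ChIP-exo misses, while calling about twice as many genes. Two negatives still do not exclude binding.

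After that check, start by keeping factor-dependent genes with a proximal motif as candidates, although how well a motif alone picks out bound genes isn't established.

Test the unresolved motifs by UV damage footprinting, which needs neither crosslinking nor antibodies and recovers Hap2/3/5 sites that ChIP-exo misses, including sites at known targets. Map cyclobutane pyrimidine dimers by CPD-seq in irradiated cells and irradiated naked DNA. Train a classifier on the normalized differences at known bound and presumed unbound motifs, then score your candidates and confirm that their footprints vanish without the factor. You need adjacent pyrimidines on either strand of the site and known sites for training. Roughly 30 times the depth of conventional yeast CPD-seq resolves individual sites. In human cells, capture the regions of interest to get enough depth. Weak footprints may escape detection.

If a factor-dependent gene has a proximal motif but no peak, keep it as a candidate direct target. If known targets also stay missing across ChIP datasets, footprint or mutate the motif before calling the gene indirect.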